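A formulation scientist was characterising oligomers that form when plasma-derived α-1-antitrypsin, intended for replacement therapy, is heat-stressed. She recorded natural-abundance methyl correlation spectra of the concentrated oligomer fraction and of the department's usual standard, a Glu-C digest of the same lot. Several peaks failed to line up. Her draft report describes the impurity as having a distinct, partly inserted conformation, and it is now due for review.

As drafted, the report risks attributing a feature of the standard to the impurity. It is the Glu-C product whose insertion is incomplete: scission at P5–P4 removes four residues from the incoming strand and changes methyl shifts low in sheet A by as much as about 0.3 ppm.

She should remake the standard from the same lot, preserving glycosylation, with bovine chymotrypsin, which cuts P1–P1′. The poor recovery caused by covalent trapping is a price worth paying. Once piloted, the digest needs about 1 mole of protease to 1.5 of antitrypsin, overnight at 37 °C, followed by serine protease inhibitors. Anion exchange at pH 8.0 in 20 mM Tris, eluting with 0–1 M NaCl and monitored by SDS-PAGE, removes complex and intact protein.

She should then remeasure under identical conditions and evaluate Δδ = √[ΔδH² + (ΔδC/4)²] against both standards. Evidence beyond small, mostly circular heat polymers is limited, so this check matters for her material. Mismatches that the new standard abolishes cannot support her conclusion.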